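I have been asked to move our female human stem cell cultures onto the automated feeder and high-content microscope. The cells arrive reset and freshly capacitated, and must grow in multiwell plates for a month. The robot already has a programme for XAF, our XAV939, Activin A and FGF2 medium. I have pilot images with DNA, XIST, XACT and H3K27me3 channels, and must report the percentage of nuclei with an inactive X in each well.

My first decision is what fills the reservoir. Reusing XAF would be convenient, but XIST fades faster there despite Wnt inhibition, so I will load E8. Next comes the classifier. Counting XACT spots is easy, yet it would misclassify newly silenced chromosomes that still express XACT. I will label overlapping XIST and H3K27me3 domains as inactive, and require loss of both, plus biallelic XACT, to call erosion. Since E8's benefit is known from just one line, I will fix plates at seeding, week three and the end to check ours.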